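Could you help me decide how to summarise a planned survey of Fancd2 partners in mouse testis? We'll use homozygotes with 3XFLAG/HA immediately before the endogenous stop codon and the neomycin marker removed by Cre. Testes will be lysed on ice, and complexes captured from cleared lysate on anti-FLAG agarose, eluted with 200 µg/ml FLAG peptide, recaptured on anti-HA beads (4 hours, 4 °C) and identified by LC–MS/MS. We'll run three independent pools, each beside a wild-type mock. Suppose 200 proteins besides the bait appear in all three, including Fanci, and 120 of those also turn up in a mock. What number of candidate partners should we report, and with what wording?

Let's put the counts on the board. We have 200 reproducible proteins, of which 120 also appear without tagged bait, leaving 80. A 60% background share is believable even after two purifications, because mass spectrometry detects traces of abundant proteins.

Could the tag make those 80 unrepresentative? It adds roughly 4–5 kDa to a protein of about 160 kDa. Size alone doesn't guarantee harmlessness, but we retain the endogenous promoter and have removed the selection cassette, so a large expression change is unlikely. In homozygotes, no untagged Fancd2 competes for partners. Recovering Fanci, provided it is absent from or strongly enriched over the mocks, also shows that the principal interaction survives. The tag would have to redirect much of the protein while preserving that interaction to spoil the list, and nothing here suggests it does. Normal fertility and testis size would add reassurance, since Fancd2 loss depletes germ cells.

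What do we lose along the way? Complexes lasting minutes will largely dissociate during two captures, one of them four hours long, while those lasting many hours can survive. That shortens our list and favours stable, soluble complexes, without invalidating what remains.

Could subtraction discard real partners? A protein giving a hundred spectra with bait and one in a mock would fail our rule. We should therefore publish the 120 with their abundances and flag strongly enriched ones separately, without counting them in the headline figure.

We should report 80, with wording such as: “Tandem FLAG/HA purification of endogenously tagged Fancd2 from soluble mouse testis extracts identified 80 candidate Fancd2-associated proteins, detected in all three independent pools and in none of the wild-type mocks. A further 120 reproducibly detected proteins were excluded because they appeared in at least one mock.” We can add “including Fanci” if it passes that filter, and should note that co-purification does not establish direct binding.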